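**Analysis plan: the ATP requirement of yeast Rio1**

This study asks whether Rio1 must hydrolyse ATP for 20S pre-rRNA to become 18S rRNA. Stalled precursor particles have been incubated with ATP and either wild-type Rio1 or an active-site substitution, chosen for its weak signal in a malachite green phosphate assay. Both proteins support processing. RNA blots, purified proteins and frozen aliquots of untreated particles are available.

Rescue will be interpreted only as evidence against a need for repeated turnover, because malachite green can miss one hydrolysis event whose products remain enzyme-bound.

To detect that event, we will load mutant-bearing particles with limiting alpha-labelled ATP, denature them and quantify total ADP against particles lacking Rio1.

Conclusions about the hydrolysis requirement will rest on 18S/(18S + 20S) for both proteins after one hour with buffer, 1 mM ATP or 1 mM AMP-PNP. Stimulation by AMP-PNP will support binding as sufficient. Its failure will be reported as inconclusive.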